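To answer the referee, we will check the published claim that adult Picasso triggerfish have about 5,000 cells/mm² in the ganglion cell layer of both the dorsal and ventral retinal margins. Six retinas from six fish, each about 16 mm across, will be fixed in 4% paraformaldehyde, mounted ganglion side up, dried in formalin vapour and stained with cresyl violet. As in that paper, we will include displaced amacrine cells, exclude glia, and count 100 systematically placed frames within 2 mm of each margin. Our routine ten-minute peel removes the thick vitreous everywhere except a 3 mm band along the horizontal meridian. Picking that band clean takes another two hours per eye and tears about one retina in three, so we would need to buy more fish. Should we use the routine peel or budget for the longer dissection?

Residual vitreous matters in a Nissl wholemount because it impedes staining and obscures the cells beneath it. Complete removal is standard for mapping a whole retina, estimating total cell number or finding the peak density. In a triggerfish, the uncleared band probably covers the horizontal streak, so any of those aims would justify the longer dissection. The claim under test, however, concerns only the dorsal and ventral margins.

In a retina 16 mm across, those margins lie about 8 mm from the horizontal meridian, and the counting zones begin about 6 mm from it. The band extends only 1.5 mm to either side, leaving roughly 4.5 mm of clean retina before the nearest frames at each pole. Even allowing for curvature and relief cuts, the two regions are well separated.

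An effect at a distance also seems unlikely. Stain and formalin vapour reach the cleared tissue directly from above, so neither has to cross the band. With the ganglion side up, the vitreous is not between retina and slide, where it could prevent adhesion. The band might dry slowly or pucker locally, but peripheral tissue stuck to the slide several millimetres away should keep its own dimensions. Any shrinkage at the free edge would occur with either dissection. Nor does cell identification depend on the centre, since amacrine cells are included, as in the original paper, and glia are recognised by their appearance within each frame.

The longer dissection would therefore spend twelve hours on six eyes, and tear about two of them, to clean tissue that will never be counted. It can be said with high confidence that the routine peel is adequate for the referee's question, and it should be used on the six fish as planned.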